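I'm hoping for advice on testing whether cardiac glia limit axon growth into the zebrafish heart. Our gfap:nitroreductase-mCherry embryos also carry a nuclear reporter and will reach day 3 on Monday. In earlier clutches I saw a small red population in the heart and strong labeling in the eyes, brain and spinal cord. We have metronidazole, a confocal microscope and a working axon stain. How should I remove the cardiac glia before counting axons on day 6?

Put the metronidazole directly into the caudal vein. Immersion would also hit central glia, leaving any axon change ambiguous. Injection can deplete the heart without detectable retinal loss, perhaps because the bolus passes through the heart before spreading. A body-averaged concentration misses that peak, and drug that reaches neural tissue may be too dilute to ablate.

From Monday through Wednesday, compare single and daily injections at several doses, each with matched vehicle. Adopt the mildest regimen that clears cardiac glia, which emerge around Tuesday.

On Thursday, count nuclei and measure heart and retinal mCherry above background. For each, loss equals 1 − treated mean / vehicle mean. Back off the dose if the retina fades too.

Eight larvae per group is a reasonable start for hearts. Retinal sparing is only weakly established, so size that comparison with 16 × (standard deviation / smallest important difference)² and see whether its confidence interval excludes meaningful loss. Look at the brain and spinal cord as well.

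Finally, laser-ablate cardiac glia in separate larvae with their own controls. Matching axon changes would argue against toxicity or central damage.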